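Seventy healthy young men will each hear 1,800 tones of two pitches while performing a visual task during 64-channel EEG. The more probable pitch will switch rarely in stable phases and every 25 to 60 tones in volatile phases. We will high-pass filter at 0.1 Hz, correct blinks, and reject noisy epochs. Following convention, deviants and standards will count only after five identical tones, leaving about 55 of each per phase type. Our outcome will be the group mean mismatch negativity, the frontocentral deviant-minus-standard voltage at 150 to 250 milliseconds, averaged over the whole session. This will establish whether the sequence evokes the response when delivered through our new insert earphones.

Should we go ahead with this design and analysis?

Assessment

Two pitches can evoke different voltages simply because they are different sounds, and new earphones might reproduce one more loudly than the other. That would contaminate the subtraction if one pitch were always the deviant. Here the probable pitch switches, so both tones serve in both roles, and their acoustic differences should largely cancel in the session average.

Recent history is less symmetrical. A standard follows five copies of itself, whereas a deviant follows five copies of the other tone, so some of the difference will reflect release from neural adaptation. Volatile phases may also weaken expectations and shrink the response. Both points would matter for a claim about prediction mechanisms, but the conventional mismatch negativity includes the adaptation contribution, and five repetitions establish a local regularity in either phase. The question here is only whether the response appears.

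Insert earphones add a delay as sound travels along their tubing. A typical tube of about 30 centimeters, with sound moving at 343 meters per second, adds roughly one millisecond. This applies equally to standards and deviants and is negligible within a window 100 milliseconds wide.

The trial count looks modest, but pooling the phase types gives about 110 epochs per condition. Assuming single-trial noise of 10 microvolts, each participant's difference has a standard error of about 1.35 microvolts, which falls to 0.16 across seventy people. Allowing one microvolt of true variation between participants raises that to about 0.2. A typical response of one to two microvolts would then stand five to ten standard errors from zero, and losing a fifth of the epochs to rejection would barely change the outcome. The 0.1 Hz filter is gentle enough to preserve that amplitude.

None of these concerns threatens the stated purpose, and the study is very likely to detect a group mismatch negativity if the sequence evokes one of ordinary size through the new earphones. Go ahead with the design and analysis as planned.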